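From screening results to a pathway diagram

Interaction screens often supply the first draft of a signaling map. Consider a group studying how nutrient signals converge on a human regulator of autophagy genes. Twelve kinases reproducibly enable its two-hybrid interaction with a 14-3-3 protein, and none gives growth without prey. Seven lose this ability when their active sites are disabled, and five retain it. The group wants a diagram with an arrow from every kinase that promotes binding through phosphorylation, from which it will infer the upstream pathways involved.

The arrows cannot yet be assigned. Drawing seven and calling the other five scaffolds assumes that scaffolding and catalysis are mutually exclusive. One protein can do both, and a growth reporter already triggered by the scaffold will not register the loss of catalysis. Whole pathways could thus vanish from the map because their kinases happen to bind the partners. Enter the five as undetermined.

Each of the twelve connections is then judged in mammalian cells. The regulator is co-expressed with the functional kinase, a comparable amount of its disabled form, or empty vector. Phosphorylation is calculated as the immunoprecipitated regulator's phosphoprotein stain divided by its total protein signal. Binding is calculated as regulator retained by immobilized 14-3-3 divided by input. Draw a provisional arrow wherever the functional kinase elevates both quantities above both controls beyond replicate variation, and mark the others "not detected".

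Little evidence exists on how often yeast and mammalian results diverge, so display both. An arrow implies direct phosphorylation only after tests with purified proteins, and physiological regulation only after the endogenous kinase has been perturbed.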